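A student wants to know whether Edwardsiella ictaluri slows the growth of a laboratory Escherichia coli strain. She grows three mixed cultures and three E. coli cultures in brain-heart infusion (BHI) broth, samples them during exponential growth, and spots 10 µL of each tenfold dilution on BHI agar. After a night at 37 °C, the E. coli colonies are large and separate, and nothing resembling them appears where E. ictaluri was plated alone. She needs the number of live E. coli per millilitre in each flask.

The calculation follows from what happens to a cell between the flask and the plate.

1. Suppose the flask contains N live E. coli cells per millilitre. After dilution by a total factor D, the tube contains N/D per millilitre.
2. A spot of v millilitres therefore receives Nv/D cells on average.
3. If each cell forms a colony with probability p, the expected count is m = pNv/D.
4. Rearranging gives pN = mD/v. This is the concentration of colony-forming units (CFU), and it approximates N when cells are dispersed and p is close to one.

The assumption about p would need attention if she were counting E. ictaluri. On plain BHI agar, that species can grow in patches while its isolated cells fail, probably because only crowded cells can clear peroxide from the medium. In that case p changes with dilution, and the remedy is agar containing bovine liver catalase at 100 U/mL.

Here, however, the organism being counted is E. coli. Healthy, growing cells of a laboratory strain readily form single colonies on BHI, as hers have done. The recovery of E. ictaluri appears nowhere in the equation, so her existing plates answer the question.

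For each flask, she should choose a dilution with roughly 3 to 30 separate E. coli colonies per spot, average any replicate spots, multiply by D, and divide by 0.01 mL. For example, a mean of 18 at a dilution factor of 10⁵ would give 1.8 × 10⁸ CFU/mL.

She should then take the base-ten logarithm of each flask's value and compare the three mixed cultures with the three controls, reporting the mean difference and its confidence interval. Provided the flasks began with equal E. coli inocula and were sampled together, a lower count in the mixtures indicates reduced net growth.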